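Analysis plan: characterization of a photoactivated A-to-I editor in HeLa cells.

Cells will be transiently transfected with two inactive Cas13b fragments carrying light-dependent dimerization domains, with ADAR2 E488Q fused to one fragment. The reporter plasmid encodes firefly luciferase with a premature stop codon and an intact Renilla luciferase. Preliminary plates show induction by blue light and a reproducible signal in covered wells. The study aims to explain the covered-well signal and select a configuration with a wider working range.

The primary analysis will test the deaminase, because overexpressed hyperactive ADAR2 can edit without a guide, leaving background that spacer changes cannot remove.

At matched deaminase expression, we will measure firefly/Renilla for reporter alone (R), reporter plus deaminase fragment (A), A plus targeting guide (G), and the complete editor covered (D) and illuminated (L). Controls will include a non-targeting guide and deaminase fused to an unrelated protein.

A−R, G−A and D−G will approximate guide-independent editing, the guide's increment and dark reassembly. We expect the first to dominate, although that expectation rests on limited reporter evidence.

If (A−R)/(D−R) is large, we will compare wild type, E488Q and E488Q/T490A, anticipating that the last raises both L and D. Selection will favor the highest L/D with sufficient editing. Substantial G−A will prompt guide redesign, and substantial D−G will prompt split-site or dimerizer changes.

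Spacer and mismatch tiling will follow under both lighting conditions. Working range will be reported as L/D. RT-PCR sequencing will confirm editing as guanosine peak height over summed adenosine and guanosine heights.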